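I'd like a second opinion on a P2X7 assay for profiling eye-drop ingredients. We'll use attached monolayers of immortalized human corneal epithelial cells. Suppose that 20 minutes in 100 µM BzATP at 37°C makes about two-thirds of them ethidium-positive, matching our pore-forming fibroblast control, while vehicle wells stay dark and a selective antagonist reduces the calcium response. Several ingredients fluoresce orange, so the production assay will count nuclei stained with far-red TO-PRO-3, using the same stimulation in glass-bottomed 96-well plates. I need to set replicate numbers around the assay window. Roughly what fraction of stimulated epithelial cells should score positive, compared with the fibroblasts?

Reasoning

The tempting estimate is two-thirds, but that assumes a pathway admitting ethidium will admit TO-PRO-3 equally well. Ethidium is a singly charged cation of about 314 daltons, whereas TO-PRO-3 is a longer, doubly charged cation of about 417. Dye entry after P2X7 activation depends on size and charge, and its efficiency varies with receptor abundance, splice form and membrane environment.

What do the controls establish? Dark vehicle wells argue against generally leaky cells. The antagonist supports functional P2X7, although it was tested on calcium, which can enter without any large dye following. The fibroblasts show that stimulation works, but matching their ethidium score at one endpoint does not establish equal permeability, since counting positive nuclei hides differences in uptake rate. Glass bottoms and far-red detection should pose little difficulty for attached cells.

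That leaves the cell type. Corneal epithelium is a barrier that uses extracellular ATP as a repair signal, and its P2X7 need not behave like the fully permeabilizing receptor of the control. Truncated forms can support calcium entry with poor dye uptake, and a mixture of forms could plausibly pass ethidium while largely excluding a bulkier dication. The similarly charged YO-PRO-1 passes through conventional P2X7 pores, so I am less worried about the fibroblasts.

My expectation is that few epithelial cells will score positive, perhaps under a tenth and close to vehicle, while the fibroblasts remain clearly positive, possibly near two-thirds. I am moderately confident of the gap and much less sure of the numbers. I would hold off setting replicates until one plate has compared both dyes in both cell types, with and without antagonist. If the epithelial TO-PRO-3 window is absent, more replicates won't rescue it, and I would return to ethidium with ingredient-only blanks.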